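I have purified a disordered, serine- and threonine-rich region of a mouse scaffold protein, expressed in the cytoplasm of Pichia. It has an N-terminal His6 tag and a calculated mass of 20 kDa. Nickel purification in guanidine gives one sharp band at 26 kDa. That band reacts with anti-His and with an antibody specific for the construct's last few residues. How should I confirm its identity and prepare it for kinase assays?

You can treat this band as the full-length product and proceed with routine checks. A high band can conceal a tagless fragment when yeast secretes a disordered protein, because proteases shorten the chain while O-mannosylation in the secretory pathway slows it on gels. Your protein is made in the cytoplasm, so that glycosylation does not apply. Your antibodies also place both ends in one sharp band. Disordered proteins commonly run somewhat high, often because they bind less SDS, and 26 kDa is unremarkable for yours.

1. Run the eluate beside a mock purification from an empty-vector strain. Remove guanidine before adding sample buffer, since it precipitates with SDS. The band and both antibody signals should be absent from the control.

2. Assess purity on a Coomassie-stained gel with light and heavy loads. If the heavy load reveals appreciable host protein, add an ion-exchange or size-exclusion step. Expect a disordered chain to elute earlier from a sizing column than a globular protein of equal mass.

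3. Dialyze into a buffer suitable for your kinase, removing the guanidine and imidazole. Spin out any precipitate and check that the protein remains in the supernatant.

4. Measure the intact mass of a desalted aliquot as ordinary quality control. Allow for removal of the initiator methionine and N-terminal acetylation. Look for additions of about 80 Da, because phosphate added by the host could occupy sites you want to assay.

5. Determine concentration from absorbance at 280 nm and the calculated extinction coefficient. If the region lacks tryptophan and tyrosine, use amino acid analysis. Use the calculated 20 kDa when converting between mass and moles.

6. Freeze single-use aliquots, and include reactions without kinase and without substrate in your first assay.

Describe the material as the full-length construct, migrating at an apparent 26 kDa and recognized by antibodies to both ends.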